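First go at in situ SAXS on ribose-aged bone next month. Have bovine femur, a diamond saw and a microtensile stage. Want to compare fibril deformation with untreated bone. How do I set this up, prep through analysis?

Use matched strips, tested wet, aiming for ten per group. Start incubating this week.

1. Saw longitudinal cortical strips under irrigation and polish to roughly 15 × 1 × 0.2 mm.
2. Incubate for two weeks at 37 °C in buffered Hanks' solution with antimicrobials, with or without 0.6 M ribose. Maintain pH 7.4, since acidification demineralises bone. Confirm glycation by fluorescence on offcuts.
3. Glue on end tabs, measure cross-sections and rehearse with spares.
4. Pull to failure at 0.01% per second, tracking strain optically.
5. Calibrate with silver behenate and take subsecond exposures at fresh spots, keeping local dose below about 30 kGy.
6. Fit the third-order meridional peak and calculate strain against each strip's unloaded period. Glycation can shorten that baseline in tendon, raising strain at the same final period. Bone may differ, so check: if group baselines differ, lead with absolute periods.
7. Compare fibril-to-tissue strain ratios and maximum fibril strain. Generalising requires several animals.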